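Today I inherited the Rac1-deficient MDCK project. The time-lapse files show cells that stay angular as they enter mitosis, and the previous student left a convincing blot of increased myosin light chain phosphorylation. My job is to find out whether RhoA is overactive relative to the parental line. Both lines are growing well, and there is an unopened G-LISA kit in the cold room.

Normally I would lyse a growing dish of each, but that mostly samples cells nowhere near division. Any excess RhoA limited to G2 would be swamped, and I might wrongly clear the pathway. Starving them first would remove the very cells I need.

So I will pair the ordinary dishes with G2-arrested ones, starting from 9 µM RO-3306 for 16–20 hours, and add a double thymidine block at 2 mM as a G1/S reference. First comes a DNA-content pilot to find the shortest treatments that enrich both lines equally without killing them. Serum stays constant, and all dishes must finish at similar subconfluent density.

I must have cold lysis buffer ready before touching the G2 plates. Rac1-deficient cells can slip into mitosis within roughly a quarter of an hour of washout, leaving controls behind.

For each condition, I will calculate mutant over parental activity from three independent, protein-matched preparations, and blot for total RhoA and myosin phosphorylation. A ratio raised only in G2 would indicate a premitotic excess. That timing is not established across cell types, so all three ratios deserve attention.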